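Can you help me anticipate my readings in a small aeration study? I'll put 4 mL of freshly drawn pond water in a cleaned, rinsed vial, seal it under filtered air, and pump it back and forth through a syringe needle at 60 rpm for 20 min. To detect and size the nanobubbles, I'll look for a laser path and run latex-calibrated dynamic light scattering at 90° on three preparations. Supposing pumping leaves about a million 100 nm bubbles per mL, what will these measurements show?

Let's start by listing what the laser will meet. Cleaning the vial and filtering the air keeps new dirt out, but pond water brings its own bacteria, clay, algae and organic colloids. Bacteria alone commonly number around a million per mL, and smaller particles are often far more abundant. Could these be mistaken for bubbles? For them not to matter, they would have to scatter much less than the bubbles do.

So we estimate the bubble signal. A 100 nm bubble in red light scatters roughly 10⁻¹³ cm² per steradian at 90°. A million per mL gives about 10⁻⁷ per cm per steradian, while pure water gives about 10⁻⁶. Our bubbles therefore add only about a tenth of the scattering of water itself, which is too little for ordinary dynamic light scattering even in a clean sample. A bacterium or submicron clay particle can scatter tens to thousands of times more than one bubble, so the pond background should win by orders of magnitude.

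Could we subtract an unpumped sample? Twenty minutes through a needle can break up flocs and shed syringe lubricant or rubber, changing the background by more than the whole bubble signal. The latex standard checks sizing, but it cannot tell us whether a scatterer is gas.

We should expect a visible laser path both before and after pumping, and a broad, variable size distribution, probably from hundreds of nanometres to microns, that belongs to the pond material. The bubbles will be undetectable, and even a peak near 100 nm would not identify them. To see them, we should start with ultrapure water, use nanoparticle tracking on a concentrated or more bubble-rich preparation, since a million per mL is near or below its limit, and compare unpumped and degassed controls. If pond water is essential, we need to ultrafilter it first and use a method that distinguishes buoyant particles, such as resonant mass measurement, checking that it reaches this size.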